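When does treating everything alike make a test unfair? Researchers assess walking stability by fitting a line to a curve showing how similar strides drift apart. The curve levels off sooner for vertical force than for sideways foot pressure position, so a time window that suits one misrepresents the other.

Microbiologists know that the compound indole can shield bacteria from an antibiotic. Some mutants need more or less of it than normal, and at the standard dose they seem to have lost protection altogether. In each case, a setting chosen for one subject is applied to another with a different working range.

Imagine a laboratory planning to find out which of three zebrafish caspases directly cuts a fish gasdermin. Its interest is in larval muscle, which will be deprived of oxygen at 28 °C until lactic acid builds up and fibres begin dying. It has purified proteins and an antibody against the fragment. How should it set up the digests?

Here too, several candidates must face a common test. The buffer's acidity corresponds to the window or the indole dose. Borrow the conventional pH of 7.4, and an enzyme effective in acidified muscle might be dismissed.

There is a precedent, though thinly documented and unexplained. Mammalian caspase-8 cuts gasdermin E poorly in conventional buffer but markedly better at pH 6.5, and seems to bypass the usual cutter, caspase-3, in acidified cells. For fish enzymes this is only a suspicion. To settle it, the laboratory should test each at pH 7.4, 7.0 and 6.5, beside tubes without enzyme. It should also measure pH inside the oxygen-starved fibres and extend the series to that value before calling any enzyme ineffective.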